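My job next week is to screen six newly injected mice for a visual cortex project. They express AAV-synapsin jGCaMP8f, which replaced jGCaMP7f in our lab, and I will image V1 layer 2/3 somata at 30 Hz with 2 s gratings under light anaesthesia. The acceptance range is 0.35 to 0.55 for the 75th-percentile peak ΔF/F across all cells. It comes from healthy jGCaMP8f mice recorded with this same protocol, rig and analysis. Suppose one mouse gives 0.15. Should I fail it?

I should apply the range as written and fail a mouse that gives 0.15.

The time to distrust an amplitude benchmark is when it was established with a different indicator, stimulus or frame rate. In this preparation, 8f gives grating peaks around 0.4 times those of 7f despite responding more strongly to single spikes. Had our range come from the 7f days, a healthy animal could easily have looked like a failure.

But our range comes from healthy 8f mice on the protocol I'm about to run. Whatever makes 8f's peaks smaller is already built into it. If 30 Hz frames miss brief peaks, they miss them in the reference mice too. If the difference comes from 7f building up more signal during spike trains, it has no bearing on a comparison between two sets of 8f animals. Either way, the change of sensor cannot explain a reading of 0.15.

That leaves the ordinary screening job.

1. I'll record each mouse under light anaesthesia with the standard 2 s gratings at 30 Hz.
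2. I'll run the usual pipeline, with its existing baseline, neuropil correction and cell inclusion settings.
3. For each cell, I'll find the preferred grating and take the peak ΔF/F there.
4. I'll calculate the 75th percentile of those peaks across all included cells, giving one number per mouse.
5. I'll compare that number directly with 0.35 to 0.55 and enter the result on the screening sheet.

A value of 0.15 is less than half the lower limit, so that recording really is weak by the appropriate standard. I'll mark that mouse as failed and pass the animals that fall within the range on to the project.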